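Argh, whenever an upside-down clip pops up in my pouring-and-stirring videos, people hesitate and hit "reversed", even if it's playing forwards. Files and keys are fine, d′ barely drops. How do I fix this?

Start by putting upright and inverted clips in separate blocks. With d′ nearly intact, people can still see the direction but their criterion has shifted. My best bet is that, with orientations mixed, they partly answer the wrong question: an upside-down clip looks wrong, so it invites "reversed", and switching orientation takes time. Within a block, orientation no longer singles out any clip as odd.

Change orientation only at a break, and give half your participants each order. Use the same clips in both orientations, with equal numbers playing forwards and backwards, shuffled within each block.

Change the labels too, since "reversed" also describes an upside-down picture. Ask "Which way is time running?" with the options "forwards" and "backwards". Explain that orientation is irrelevant and that half the clips in each orientation play forwards. Then give about 24 practice trials with feedback, covering all four combinations, using clips from outside the main set. If you need the orientations mixed, also show an orientation cue for about a second before every clip.

Blocking may not cure it for pouring, because gravity also looks wrong. Inverted liquid travels up the screen, just as it does in a rewind. If the bias survives, show a forward clip being rotated, tell people to imagine that the camera was upside down, and keep the table and vessels visible as a reference.

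Your existing data can help separate the causes. Calculate criterion by orientation, separately for pouring and stirring. A shift mostly in pouring points to gravity, while a similar shift in both suggests wording or general oddness. If it is strongest just after an upright trial, or fades over the session, suspect switching or surprise.

Pilot the blocks, new labels and practice on five or six fresh people, since previous participants have learned the old mapping. You want the criterion gap and the hesitation to shrink while d′ holds, though an overall preference for "forwards" may remain. Counterbalance the keys, and avoid the up and down arrows, which invite another clash with orientation. In the full sample, check whether the orientation effect depends on block order.

If nothing shifts it, show each clip forwards and backwards in random order, at the same orientation, and ask which played forwards. Inversion then favours neither answer, though trials take twice as long and you lose the bias measure. Your current data are still usable if you report d′ and criterion by orientation, but say that the bias and slowing may reflect response association and switching costs.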